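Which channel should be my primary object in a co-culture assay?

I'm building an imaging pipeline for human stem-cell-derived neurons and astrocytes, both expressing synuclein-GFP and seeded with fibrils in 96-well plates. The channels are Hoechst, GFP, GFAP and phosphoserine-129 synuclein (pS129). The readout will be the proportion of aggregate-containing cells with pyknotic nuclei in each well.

Segment on GFP alone, selecting intense, compact or flame-shaped bodies above thresholds from unseeded wells. Store pS129 as a later measurement, and never filter on it. In seeded reporter mice, occasional inclusions lack pS129 and frequently accompany pyknosis, so filtering removes the very deaths you want. That is unproven for your cultures, so tabulate pyknosis by pS129 status.

Calculate the pyknotic proportion among all cells with GFP inclusions, then split by GFAP. Astrocytes can tolerate inclusions much longer than neurons and dilute a whole-well figure.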